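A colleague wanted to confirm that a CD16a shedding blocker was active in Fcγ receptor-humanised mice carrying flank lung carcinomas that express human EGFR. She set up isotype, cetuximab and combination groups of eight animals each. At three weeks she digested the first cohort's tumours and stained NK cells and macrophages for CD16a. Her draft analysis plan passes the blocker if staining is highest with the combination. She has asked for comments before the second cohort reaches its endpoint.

Looking in the tumour is the customary choice, but it can fail a blocker that works. Infiltrating NK cells and macrophages may carry less CD16a under a combination that is restraining tumour growth. Surface abundance also depends on production and uptake, which receptor engagement or TGF-β might alter locally, although this is unproven.

The essential revision is to bleed the second cohort and base the verdict on blood NK cells. She should collect into anticoagulant on day 21, lyse the red cells and stain cold without delay, after verifying that her CD16 clone binds with the blocker present. NK cells should be identified as live, non-myeloid CD45⁺CD3⁻NK1.1⁺ singlets, regardless of CD16. For each animal, she should report the percentage above a fluorescence-minus-one CD16a threshold.

Passing requires two findings: cetuximab lowers that percentage against isotype, and the combination raises it against cetuximab. Monocytes are a poor substitute because they may lose nothing to begin with. As this tissue contrast has little replication, she should keep the tumour data as a descriptive comparison.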